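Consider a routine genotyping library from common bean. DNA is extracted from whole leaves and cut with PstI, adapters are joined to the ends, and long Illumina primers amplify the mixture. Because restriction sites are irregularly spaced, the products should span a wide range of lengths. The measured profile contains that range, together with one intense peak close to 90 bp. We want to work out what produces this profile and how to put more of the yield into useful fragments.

Most people would first remove the peak with another cleanup, assuming primer dimer. But cleanup comes after the product has competed with the library, and reveals nothing about its origin.

Start instead with the input. Leaves contribute nuclear DNA and many organelle genome copies. At ordinary annealing temperatures, part of a long primer may pair with these, bypassing ligation. Hence a plant-derived product can be shorter than a legitimate library molecule. Its copies then match the primers perfectly and, being short, multiply efficiently.

This reasoning predicts template dependence. In bean, the likely template is mitochondrial, so mitochondrial and total DNA should yield the peak, while nuclear DNA, chloroplast DNA, lambda DNA and water should not. Run all six, remembering that they test the source and leave the priming mechanism an inference.

Two remedies follow. To reduce the template, treat ground leaf with buffer containing 0.5% Triton X-100, which lyses organelles, then sediment nuclei at 200 g for 10 minutes and extract them. To reduce partial pairing, use primers that anneal at 72°C and run roughly 24 cycles of 20 seconds at 95°C and 20 seconds at 72°C.

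Confirm that the peak recedes before selecting 200 to 500 bp.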